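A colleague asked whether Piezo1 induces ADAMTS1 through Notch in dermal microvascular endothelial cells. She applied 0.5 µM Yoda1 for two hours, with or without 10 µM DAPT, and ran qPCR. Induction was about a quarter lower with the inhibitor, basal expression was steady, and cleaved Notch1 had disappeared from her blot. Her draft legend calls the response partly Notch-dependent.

The legend is premature. DAPT can reduce Yoda1-evoked calcium entry by roughly 30%, which could explain her result despite the steady baseline and blocked cleavage. Evidence for that figure is thin, so she should record fura-2 responses with her own doses and timing. After subtracting baselines and controls without Yoda1, she can calculate the loss as 1 − (area with DAPT / area with vehicle). She should also test the ADAM10 inhibitor GI254023X at 5 µM. If it blocks cleavage, spares calcium and lowers induction, the pathway is supported, and NOTCH1 knockdown can test the receptor.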